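Dear Mira,

A DNA-removal column is meant to clean up RNA, yet with sputum it lets bacterial DNA through. Probably the buffer that bursts human cells leaves tough bacteria whole, so the column cannot capture their DNA. Breaking them with beads first solves this.

Kidney stone cultures can also disappoint. A stone holding few living microbes may grow nothing after brief hand grinding, probably because they remain inside coarse pieces. Beating it to a slurry finds more. Both methods depend on opening something that may stay shut. Now for your plan.

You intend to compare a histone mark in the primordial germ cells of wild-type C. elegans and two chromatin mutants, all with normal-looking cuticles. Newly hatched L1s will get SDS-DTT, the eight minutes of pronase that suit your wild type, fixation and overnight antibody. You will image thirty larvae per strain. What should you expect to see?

You have tuned an opening step on one material and lent it to others. Whatever stays closed then seems to contain less than it does. Your larvae are the stones, and pronase is the grinding, so a slowly digested mutant could look dim with its mark entirely intact.

I cannot tell you whether either will. Strains without reported cuticle defects may need 7 minutes or 15–30, and an occasional one resists even 30. Nobody knows why. Nor can you simply pulverise everything, since your cells must keep their neighbours.

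Instead, inspect 1–2 µL from each tube every few minutes under the dissecting microscope. As soon as fragments and dust-like single cells begin to increase, stop that tube with 900 µL of L-15 containing serum. If a strain is still intact at 30 minutes, count its missing stain as a technical failure.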